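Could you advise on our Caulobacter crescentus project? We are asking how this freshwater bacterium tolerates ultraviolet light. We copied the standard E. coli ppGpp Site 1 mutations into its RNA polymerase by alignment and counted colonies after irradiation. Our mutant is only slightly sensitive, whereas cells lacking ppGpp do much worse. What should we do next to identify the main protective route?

Ordinarily you would pursue other targets, but your template, β′ R362A R417A K615A ωΔ2–5, spares most of the guanine pocket and understates Site 1. In E. coli, β′ K615A I619A D622A Q623A with intact ω approaches ppGpp-null sensitivity.

Map and mutate the equivalent residues, treating the design as unproven in Caulobacter. Titrate wild-type and both mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose and compare the bound fractions. Then repeat your survival curves. Look elsewhere if the phenotype stays mild once binding is demonstrably lost.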